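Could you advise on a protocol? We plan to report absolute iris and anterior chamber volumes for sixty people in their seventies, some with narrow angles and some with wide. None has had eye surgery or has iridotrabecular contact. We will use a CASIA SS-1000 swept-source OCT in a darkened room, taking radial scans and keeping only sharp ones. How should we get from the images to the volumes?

The step to watch is deciding where the tissue ends, because a sharp image can still contain edges with very little contrast. A program following such an edge tends to leave out what it cannot distinguish, and a small omission far from the centre becomes a large one when swept round a circle.

In your scans, pigment probably hides the iris root, and the pupil margin probably merges with the lens. Accepting the instrument's outlines would make your participants' irises look smaller than they are, in both angle groups.

Expect automatic iris volumes to be about 3-3.5 µL too low, or 7-10%, and chamber volumes only about 1% too high. So start from the automatic outlines, but correct every slice. Take the root first, as it is nearly always wrong, and extend it to the ciliary body junction. Carry the iris out to the pupil margin and the outer border of the posterior pigment epithelium. Move the angle recess to its true apex, and fix the anterior lens surface.

After a second reader's check, recompute. For N evenly spaced full-width slices, V ≈ (π/N) Σ(A × r), summed over all 2N half-slices, where A is the outlined area and r is its centroid's distance from the scan axis. Revisit any tracing in which the iris shrinks or the chamber changes by more than a few percent.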